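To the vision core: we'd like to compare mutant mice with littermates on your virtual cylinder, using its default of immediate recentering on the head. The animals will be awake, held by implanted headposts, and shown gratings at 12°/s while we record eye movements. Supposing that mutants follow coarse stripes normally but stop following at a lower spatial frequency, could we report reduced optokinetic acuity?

A display that follows its viewer can cause trouble, because each update may provoke the movement that triggers the next. In unrestrained mice, quick recentering expands the stripes on one side and can set off repeated jerks, probably as a looming response. That could pass for poor acuity, so in those tests recentering should be slowed and tuned on live animals.

The cycle needs a head that can change position, however, and yours are held by posts. Eye movements won't displace the cylinder, so its center stays put at any recentering speed.

Keep the default, fit each animal's response against spatial frequency, and compare thresholds. A reliably lower mutant threshold would support reduced optokinetic acuity.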